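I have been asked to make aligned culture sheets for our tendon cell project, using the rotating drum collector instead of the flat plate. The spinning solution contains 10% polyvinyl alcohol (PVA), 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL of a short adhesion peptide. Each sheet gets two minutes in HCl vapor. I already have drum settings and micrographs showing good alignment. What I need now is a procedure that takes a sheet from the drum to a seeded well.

The drum changes how the fibers lie, but the peptide is still only mixed in. Curing will make the fibers insoluble without securing it. If I rinse away the acid with water, buffer or medium, the peptide will seep out over about a day, leaving handsome sheets that hold cells no better than plain PVA. So the first liquid must be strong base, which retains the peptide without separate coupling. Extra peptide or an acid soak would not help.

My order of work will be as follows.

1. I will cure promptly after spinning and store the sheets dry under vacuum.
2. I will put them straight into 1 M NaOH for 12 hours at room temperature, wearing gloves and goggles because it is corrosive. Fiber diameter and pore size should be preserved.
3. I will wash with medium until its pH stays at that of fresh medium.
4. I will mount the sheets and give them 12 hours of ultraviolet light.
5. I will soak them in DMEM for 6 hours at 37 °C.
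6. I will seed 30,000 to 100,000 cells in 500 µL per well of an eight-well plate.

The mechanism is unknown and retention over weeks is unproven, so I want my own checks. I will soak sheets containing fluorescent peptide in water or NaOH for 24 hours and measure both sheet and liquid, with pH-matched standards and a dye-only alkali control. Treated sheets should then lose little during another day in water.

For function, I will shake at 50 rpm for 10 minutes a few hours after seeding and count attached and floating cells. My peptide-free controls need NaOH too, since alkali alone can alter adhesion. I will also test extracts for cytotoxicity, and any aldehyde quench will go after the base.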